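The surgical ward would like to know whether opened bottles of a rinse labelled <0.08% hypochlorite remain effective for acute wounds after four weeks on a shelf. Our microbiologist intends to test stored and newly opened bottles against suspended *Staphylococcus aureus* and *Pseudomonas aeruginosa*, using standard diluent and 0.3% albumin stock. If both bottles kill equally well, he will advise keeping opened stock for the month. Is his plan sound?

Measured killing depends on how much chlorine the organic load leaves available. His load overstates killing in equally diluted acute exudate by several log10, so both bottles could look misleadingly effective. Albumin plus erythrocytes understates it, despite exudate-like protein content.

To approximate exudate, he should prepare cells in sterile broth (15 g/L casein peptone, 5 g/L each of soy peptone and sodium chloride, pH 7.2). One volume stands for two minutes with one of 3 g/L albumin before receiving eight of rinse, leaving 2 g/L peptone and 0.3 g/L albumin. The storage advice should rest on both bottles' counts from this mixture, neutralized at 1, 5 and 15 minutes.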